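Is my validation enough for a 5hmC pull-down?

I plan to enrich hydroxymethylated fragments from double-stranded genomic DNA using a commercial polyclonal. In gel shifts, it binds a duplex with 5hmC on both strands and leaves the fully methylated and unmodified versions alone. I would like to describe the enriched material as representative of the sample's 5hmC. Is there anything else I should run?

Add hmC/mC and hmC/C duplexes and compare them side by side. Each has one hmC, but a polyclonal can shift the former clearly and the latter hardly at all, even at high concentration. Such a reagent would pass all your controls, because mC on the opposite strand can promote recognition although mC/mC is barely bound.

Build all five probes on the same single-CpG sequence, annealed with excess unlabelled strand, and include a single-stranded hmC positive control. Use about 0.75 nM probe with a few micromolar nonspecific duplex, titrating antibody from starting dilutions of 1:100 and 1:200. Leave overnight at 4°C, resolve on a cold native gel, and score shifted/(shifted + free).

If hmC/C lags well behind hmC/mC, your pull-down will probably underrepresent it. In that case, denature the DNA before immunoprecipitating and run an IgG control. You will survey hmC regardless of partner, though you will lose the pairing information.

How widely this bias occurs is poorly established, so let your own lot and sequence context decide.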